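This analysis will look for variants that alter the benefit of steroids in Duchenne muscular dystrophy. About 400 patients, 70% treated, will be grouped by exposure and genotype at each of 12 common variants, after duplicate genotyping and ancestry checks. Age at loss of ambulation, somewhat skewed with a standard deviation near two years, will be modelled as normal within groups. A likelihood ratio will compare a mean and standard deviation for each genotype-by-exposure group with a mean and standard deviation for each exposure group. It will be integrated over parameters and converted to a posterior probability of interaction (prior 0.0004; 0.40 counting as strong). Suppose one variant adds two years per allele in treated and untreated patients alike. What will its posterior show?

The outcome depends on what separates the two models. The larger lets the mean and spread vary with genotype and exposure, while the smaller allows no genotype effect at all. A variant that acts identically in treated and untreated patients therefore fits only the larger model, despite having no interaction with steroids.

The sceptical prior and the penalty for extra parameters might still contain this. Moving from 0.0004 to 0.40 requires a Bayes factor near 1,700, or 7.4 natural log units. Six groups instead of two add eight parameters, costing roughly 15 to 25 log units on integration, depending on their priors. At an allele frequency of 0.3, two years per allele contributes a variance of 2 × 0.3 × 0.7 × 4, or about 1.7, against a residual variance near 4. With 400 patients, the log likelihood gain is roughly 200 × ln(5.7/4), or 70, far above the combined hurdle of about 20 to 30. The gain falls to about 33 at a frequency of 0.1 and 18 at 0.05, so only the least common variants might escape. Modest skew is unlikely to erase the margin.

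The posterior will most likely be essentially 1, falsely indicating a strong interaction. The null model should include genotype and exposure main effects, and the alternative should add only their interaction, with the same variance structure in both. This variant would then typically score at or below its prior, correctly appearing as a modifier of disease course that leaves steroid benefit unchanged.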